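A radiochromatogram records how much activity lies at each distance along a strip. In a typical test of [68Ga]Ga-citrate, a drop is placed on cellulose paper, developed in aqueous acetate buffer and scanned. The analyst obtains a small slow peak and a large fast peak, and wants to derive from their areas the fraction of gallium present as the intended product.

Let p, f and c be the fractions present as product, free gallium and colloid, so p + f + c = 1. Colloid stays at the origin. If a fraction m of the free gallium travels with the product, the scanner reports

apparent purity = p + mf.

The fast peak therefore measures purity only when mf is negligible. On paper in aqueous acetate, free gallium can divide between Rf 0.2 and 0.95, the latter coinciding with citrate. The value of m is not established, but supposing m = 0.5, a sample with p = 0.92 and f = 0.08 would read 96%. One product scan cannot distinguish the two terms.

Generator eluate contains no product, so its fast fraction estimates m. Findings differ among laboratories, which makes this control necessary on your own strips.

To remove the extra term, use iTLC-SG in acetate, verifying that eluate remains near Rf 0.1 while product runs near 0.9. With background and decay corrected, p = counts above Rf 0.5 / total counts, and the remainder is f + c.

A second iTLC-SG strip in acid-citrate-dextrose moves everything except colloid. Its origin fraction gives c, leaving f = 1 − p − c.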